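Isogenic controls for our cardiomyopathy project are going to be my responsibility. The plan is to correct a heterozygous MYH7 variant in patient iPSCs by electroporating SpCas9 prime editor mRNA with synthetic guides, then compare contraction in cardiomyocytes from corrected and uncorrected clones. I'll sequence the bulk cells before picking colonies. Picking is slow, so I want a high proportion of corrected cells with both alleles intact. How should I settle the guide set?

The main thing is to avoid narrowing my nicking guide list too soon. If I accept the NGG default, I may see only PE3 guides, which nick regardless of correction and risk more indels. An edit-matching PE3b guide can work from an NAG PAM too. In a mouse cell line, with plasmid delivery and silent changes, at least one site gains modestly over having no nicking guide and shows very few indels. That gives me a reason to try one in human iPSCs, where the benefit hasn't been shown.

1. I'll write out the corrected allele with any silent changes. Those matter here, because a guide matching a plain correction would also match the healthy allele.

2. I'll search that sequence for PE3b guides at NGG and NAG, on the strand opposite the pegRNA nick, and keep my NGG PE3 candidates in the running.

3. I'll set the acceptable indel level before seeing any reads.

4. I'll electroporate the patient line itself in triplicate with the NAG guide, my strongest NGG guide or a non-targeting guide. Editor mRNA, pegRNA and total guide amount will be identical.

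5. I'll sequence for correction and indels. Untreated cells will give me the error background and the starting share of healthy reads, which I mustn't count as correction.

6. I'll keep the NAG guide only if it corrects most among the acceptably clean options. Otherwise I'll take whichever does, including no nicking guide.

7. If the result is clean but too low for picking, I'll try dead guides with 14–15-base spacers, about 30–60 bases from the pegRNA on either strand. They are meant to bind without cutting, but can direct cutting of purified DNA, so adding one means another indel measurement.

My first order will cover both PAMs and the non-targeting control, and I'll pick colonies only from the winning condition.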